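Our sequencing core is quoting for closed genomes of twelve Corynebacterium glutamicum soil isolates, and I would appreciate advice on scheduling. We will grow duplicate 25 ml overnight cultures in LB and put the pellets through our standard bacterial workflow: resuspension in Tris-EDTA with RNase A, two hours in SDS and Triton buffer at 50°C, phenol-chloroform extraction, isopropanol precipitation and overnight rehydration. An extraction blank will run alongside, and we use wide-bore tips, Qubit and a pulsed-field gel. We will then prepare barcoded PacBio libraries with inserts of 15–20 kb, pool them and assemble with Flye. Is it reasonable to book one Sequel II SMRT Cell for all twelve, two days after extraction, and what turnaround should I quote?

One SMRT Cell should be ample. Twelve genomes of about 3.3 Mb total roughly 40 Mb, so even a modest 10 Gb of HiFi reads gives about 250-fold average coverage. That leaves room for uneven pooling, and 15–20 kb inserts should span the ribosomal operons and most insertion sequences. An occasional longer repeat could prevent closure, but a second cell would be unlikely to fix it.

The bigger risk is getting enough DNA out of the cells. C. glutamicum has thick peptidoglycan linked to arabinogalactan and covered by mycolic acids, and nothing in your workflow digests that wall. I think SDS and Triton at 50°C will probably leave most cells intact. Larger pellets or a longer incubation would supply more cells or more detergent exposure without addressing the barrier, and duplicate cultures would fail together. Growth in LB should provide enough biomass, while your wide-bore tips already limit shearing. Qubit and the gel would reveal a poor extraction, but only after overnight rehydration, with the booking almost upon you. Bead beating would open the cells at the risk of losing the fragment length you need.

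Even with good DNA, two days leaves essentially no slack for rehydration, pulsed-field analysis, shearing, library preparation and size selection.

I would add a wall digestion before the detergent, starting with 20 mg/ml lysozyme in your Tris-EDTA for two hours at 37°C. Try it on two isolates first, since soil strains may vary in susceptibility, and look for several micrograms of DNA mostly above 40 kb. Then extract the rest, and confirm the single cell only once all twelve pass your usual checks, for a date about a week later. Quote four to five weeks from receipt of viable cultures, subject to your instrument queue, with closure expected but not guaranteed for every isolate.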